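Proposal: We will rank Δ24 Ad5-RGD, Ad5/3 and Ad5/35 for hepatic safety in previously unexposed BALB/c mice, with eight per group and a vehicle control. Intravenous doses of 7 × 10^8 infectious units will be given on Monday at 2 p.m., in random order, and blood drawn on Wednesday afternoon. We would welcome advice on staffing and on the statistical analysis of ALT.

Review: Both depend on the decision to rank at a single time. When toxic effects start and fade on separate schedules, the ranking can change with the hour, and no statistical test can restore a phase that went unsampled.

Wednesday's blood addresses injury linked to viral gene expression. It can miss the earlier enzyme rise that accompanies Kupffer cell death, probably a response of these liver macrophages to capsids. Your analysis could then show a reassuring tie among vectors that differed on Monday night.

Please staff two bleeds for every group, at about 12 and 48–72 hours, as neither supports a safety claim by itself. Dosing at 8 p.m. on Monday would put them at 8 a.m. on Tuesday and Thursday. Add AST and LDH, because ALT may not distinguish the capsids early. At each time, run one-way ANOVA, with Dunnett's test against vehicle or Tukey's between vectors. Other groups' findings are inconsistent, particularly on late injury, so verify the timing with a vehicle-controlled pilot at 6, 12, 24, 48 and 72 hours before finalising the rota.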